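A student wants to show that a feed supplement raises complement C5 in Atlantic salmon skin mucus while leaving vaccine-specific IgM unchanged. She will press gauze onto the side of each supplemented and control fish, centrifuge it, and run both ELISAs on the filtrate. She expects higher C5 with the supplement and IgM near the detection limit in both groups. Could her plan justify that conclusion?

**1. Would equally low IgM readings show that IgM was unchanged?**

No. Gauze lowers the specific IgM signal in salmon skin mucus, although it causes no clear loss of C5. Treating both groups alike doesn't help if a real difference is pushed below detection. Medical wipes lower C5 with no detectable IgM loss, and cotton lowers both.

**2. How should she choose her materials?**

She should split several weak and strong scraped samples into equal aliquots, then spin them in filter tubes with each material or with no absorbent. Matched aliquots go on one plate with a reference curve. For each protein, she calculates 100 × concentration with material / control concentration, looking for high, consistent recovery. One material is enough only if it passes for both.

**3. What should she do on the fish?**

She should start with wipes for IgM and gauze for C5. Because success in a tube may not hold on skin, she first compares them at corresponding left and right sites on the same animals. She then keeps the filtrates separate and fixes each collection site, since IgM reads higher at the tail than the trunk.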